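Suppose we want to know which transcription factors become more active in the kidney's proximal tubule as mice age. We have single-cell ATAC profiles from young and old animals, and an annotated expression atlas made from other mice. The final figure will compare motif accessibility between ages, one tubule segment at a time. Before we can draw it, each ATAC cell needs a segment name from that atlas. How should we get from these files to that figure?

The naming deserves most of your care, because mixing up segments can make a change in cell composition look like a change in regulation.

Many of you would teach the shared embedding to classify the atlas cells while it aligns the assays. Unfortunately, that rewards separating RNA cells, whether or not the ATAC cells follow. Most methods gain nothing, and GLUE tends to get worse, even for segments represented on both sides.

So align first, with the labels withheld. Give GLUE or bindSC the counts and the known peak–gene relationships. Next, let the thirty nearest atlas cells vote on each ATAC cell. Then compute motif scores, average them by segment within each mouse, and compare ages with mice as replicates.

Can supervision ever help? Yes, scDML is one method that benefits. But you would need independently labeled ATAC cells from held-out mice, showing a gain in mean per-type recall beyond seed-to-seed noise. We have no such labels here, so we stay with the unsupervised default.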